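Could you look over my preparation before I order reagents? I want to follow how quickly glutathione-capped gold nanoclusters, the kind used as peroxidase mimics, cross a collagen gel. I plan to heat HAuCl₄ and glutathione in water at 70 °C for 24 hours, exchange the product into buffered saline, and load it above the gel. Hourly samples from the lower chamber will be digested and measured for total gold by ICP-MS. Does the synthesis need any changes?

Your synthesis can stay as it is. That recipe runs at about pH 2, which is a drawback when the clusters must give a sensitive colour signal by oxidising TMB. For that job I would add NaOH and grow them at pH 10, which makes them about 30 times more active. You will digest the samples and count gold, so catalytic activity never enters your measurement.

Here is how I would proceed.

1. Make one batch large enough for all the gels, using your present recipe.
2. Exchange it into saline three times on 10 kDa filters, then filter at 0.22 µm. The washing matters because ICP-MS also counts any small gold complexes left over.
3. Measure gold in the stock so that you know the applied dose.
4. Digest samples and blanks alike, and calibrate with gold standards in the same acid matrix.
5. Plot the cumulative fraction transferred against time, allowing for gold withdrawn in earlier samples.

Order the reagents and go ahead with the unadjusted preparation.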